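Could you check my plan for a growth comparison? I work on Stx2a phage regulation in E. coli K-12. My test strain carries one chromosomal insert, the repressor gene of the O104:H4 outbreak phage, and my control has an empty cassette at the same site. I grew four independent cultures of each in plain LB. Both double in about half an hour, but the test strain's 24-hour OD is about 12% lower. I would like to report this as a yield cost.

The usual approach is to compare doubling times and final ODs, and its flaw is that a final OD cannot distinguish cells that never grew from cells that grew and burst. That matters for K-12 carrying the whole outbreak prophage or a close relative. Such lysogens can keep pace in LB, then fall to roughly 10-30% of the parent's final OD, apparently through spontaneous induction.

Your strain carries only the repressor gene. The insert cannot replicate as a phage and supplies no lysis genes, so your ordinary comparison is appropriate.

Subtract the medium blank, fit ln(OD) against time over the exponential range, and calculate doubling time as ln(2)/slope. Read the final cultures within the instrument's linear range, diluting if necessary. Report the ratio of test to control OD with a confidence interval, treating each independent culture as one replicate. If the interval excludes one, describe a modest reduction in OD yield associated with the insert. You do not need phage qPCR or plaque assays.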